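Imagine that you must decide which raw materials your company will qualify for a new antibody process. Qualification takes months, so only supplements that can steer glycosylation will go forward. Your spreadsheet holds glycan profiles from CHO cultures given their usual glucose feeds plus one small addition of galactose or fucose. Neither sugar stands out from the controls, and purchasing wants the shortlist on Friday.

Those profiles came from cells fed mostly glucose, with very little test sugar. A precursor can fail like that yet work as a substantial part of the feed. So, before striking either off, replace a fraction of the glucose at every feed, keeping total sugar constant. Use doubling steps up to 83% for galactose and 67% for fucose, watching glucose and titer. Labs disagree about the benefit, and dose or timing could explain it as well as ratio. Check by running identical additions with glucose uncut, and then write your shortlist.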